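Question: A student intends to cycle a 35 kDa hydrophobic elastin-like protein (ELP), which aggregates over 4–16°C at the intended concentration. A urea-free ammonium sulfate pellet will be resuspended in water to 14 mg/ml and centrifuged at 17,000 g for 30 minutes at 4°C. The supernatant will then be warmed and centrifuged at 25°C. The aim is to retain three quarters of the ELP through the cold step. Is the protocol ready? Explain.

Model answer: The protocol relies on the product remaining dissolved under conditions that lie at the start of its aggregation range. A substance in that state is neither wholly soluble nor wholly insoluble. Its division between liquid and pellet can shift throughout centrifugation, probably because a longer run collects aggregates that a brief one leaves suspended.

Here the contaminants are meant to sediment, but some ELP will accompany them, and half an hour should leave only about two thirds in the supernatant. The student would probably miss the target, and might wrongly decide that the protein needs a solubilising additive.

The cold spin should therefore be changed. Most of an ELP at the onset of aggregation is recoverable, and a 2-minute spin retains roughly 80%. As this figure comes from a single construct, the student should compare aliquots spun for 2 to 30 minutes by gel densitometry, calculating loss as pellet ELP over total ELP after correcting for volumes and dilutions. The shortest run that removes the contaminants should be used, followed by 30 minutes at room temperature and a 20-minute spin at 25°C. Shortening comes before any use of urea, which at 4 M can move the transition out of reach of the warm step.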